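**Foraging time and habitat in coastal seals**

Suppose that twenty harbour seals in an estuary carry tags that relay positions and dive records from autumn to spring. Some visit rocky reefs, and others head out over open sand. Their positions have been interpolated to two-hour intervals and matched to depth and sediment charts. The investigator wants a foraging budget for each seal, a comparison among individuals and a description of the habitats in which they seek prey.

Compare two pooled hidden Markov models before reading any budget: the customary one with search and transit, and another with focused search, broad search and transit. A seal may work a patch closely and also cast about around it. Given a single search state, the model tends to count part of that looser movement as transit. Some seals lose almost no search time while others lose a substantial share, so differences in scale resemble differences in effort. A clean fit does not exclude this, and no uniform correction removes it. Fitting seals individually sacrifices comparability while still allowing each just one scale.

1. Set aside two known states. Mark an interval as non-diving if diving occupies less than half the maximum possible time, a cutoff of about 44% of the interval. Mark it as unreliable if it falls in a location gap longer than six hours.
2. Fit both models with gamma step lengths and wrapped Cauchy angles of mean zero. Take the best of about 25 plausible random starts for each.
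3. Name the state with the shortest, least directed steps focused search, the intermediate one broad search, and the longest and straightest transit.
4. Examine the distributions and map both classifications. Strong overlap in step lengths and sinuous stretches of transit count against two states. Adopt three if transit becomes exclusively fast and directed, but stay with two if the addition shows no coherent pattern. Treat BIC cautiously, since it tends to favour larger models.
5. Read the transition matrix. If search is nested, seals will mostly reach and leave focused search through broad search.
6. Report focused, broad and total search by individual, noting which differences hold under both models.
7. Relate habitat to search versus transit, and then to focused versus broad search, in two logistic mixed models with seal random intercepts. Multiply their predictions: P(focused) = P(search) × P(focused | search).

Movement alone establishes only putative foraging. Broad search might contain slow travel or be part of a continuum, and rest near haulouts can resemble search. Accelerometers or video can show whether the seals actually feed.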